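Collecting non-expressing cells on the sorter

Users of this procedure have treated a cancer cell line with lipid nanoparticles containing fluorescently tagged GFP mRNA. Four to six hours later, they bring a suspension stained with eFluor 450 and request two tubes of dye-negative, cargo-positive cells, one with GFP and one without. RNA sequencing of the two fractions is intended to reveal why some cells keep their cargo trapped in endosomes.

A sort on those gates alone could present the signature of dying cells as the biology of endosomal trapping. Particle-damaged cells retain cargo but scarcely express it, so they concentrate in the GFP-negative tube.

1. Display the intended GFP-negative singlets on forward versus side scatter before collecting. Damage appears as a second population with less forward scatter than untreated cells and similar side scatter.
2. Incubate an unfixed sample with propidium iodide at 5 µg/mL and titrated Annexin V for 15–30 minutes, dark and at room temperature. These reveal virtually the whole damaged population, while eFluor 450 can leave about half unmarked. That estimate has limited support, so compare them on your treated cells.
3. Stain and dilute in calcium-containing binding buffer, and run without washing, because Annexin V binding is reversible and needs calcium.
4. Collect both fractions from main-population cells negative for both stains, so that health does not confound the comparison.
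5. Record the excluded population's frequency, cargo and GFP to keep toxicity visible. If few healthy non-expressers remain, reconsider the sequencing, since there may be little trapping to study.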